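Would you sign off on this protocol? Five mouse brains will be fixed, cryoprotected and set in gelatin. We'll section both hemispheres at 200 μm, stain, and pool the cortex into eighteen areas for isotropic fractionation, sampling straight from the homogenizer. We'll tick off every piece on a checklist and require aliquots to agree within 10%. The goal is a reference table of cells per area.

I'd make one change first. You dismantle the whole specimen, and neither of your checks measures how much survives the dismantling. A fragment can be present and still be slightly diminished, and over many fragments that can amount to a large deficit.

Your checklist confirms that the pieces arrived, and your aliquots confirm that the suspension was mixed. With both satisfied, this workflow can still give sums 25-30% below intact cortex, probably from the combined effects of cutting, trimming and transferring. Your table would look precise and pass that underestimate on to everyone who used it.

Section just one hemisphere of each brain. Remove the other cortex in one piece and count it, taking care to match the outer limits and white matter, since a mismatch will be mistaken for loss. For each mouse, divide the intact count by the eighteen-area sum, and scale its areas by that factor before averaging. You should see similar factors, around 1.4. The corrected sums will match the intact totals automatically, so validate the intact totals against independent counts with the same anatomical definition.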